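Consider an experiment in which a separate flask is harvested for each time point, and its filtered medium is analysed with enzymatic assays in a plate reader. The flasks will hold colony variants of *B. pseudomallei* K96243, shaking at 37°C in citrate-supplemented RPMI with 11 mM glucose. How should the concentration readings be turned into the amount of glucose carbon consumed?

Start from where a glucose molecule can be at harvest. It may be unchanged, it may be in the medium as gluconate, or it may have been consumed. The middle category is large here, peaking at roughly 30–90% of the supply according to variant. An unassigned glucose dehydrogenase is the likely cause, but the arithmetic holds whichever enzyme acts and wherever it sits.

Let G and A be the molar concentrations of glucose and gluconate, and let C be net consumption. One glucose gives one gluconate and retains all six carbons, so:

G(0) + A(0) = G(t) + A(t) + C(t).

Rearranging gives:

C(t) = [G(0) + A(0)] − [G(t) + A(t)].

A glucose assay alone yields G(0) − G(t), which exceeds C(t) by exactly the gluconate accumulated. The error therefore grows until gluconate peaks and vanishes once it is gone. Neither the plate reader nor the use of separate flasks changes this.

Run a gluconate assay beside the glucose assay for every variant and harvest, including time zero, and report 6 × C(t) as moles of carbon per litre.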